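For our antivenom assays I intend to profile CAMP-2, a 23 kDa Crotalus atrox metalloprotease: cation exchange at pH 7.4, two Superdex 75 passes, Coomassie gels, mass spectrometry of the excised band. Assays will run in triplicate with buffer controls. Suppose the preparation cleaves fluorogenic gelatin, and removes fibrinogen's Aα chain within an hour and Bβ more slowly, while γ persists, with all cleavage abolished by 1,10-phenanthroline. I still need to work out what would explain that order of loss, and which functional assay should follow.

The order of loss follows fibrinogen's structure. Aα carries a long, largely disordered C-terminal region with many accessible bonds, Bβ has a shorter flexible N-terminal segment, and γ is mostly compact. One substantial cut removes a chain from its gel position, so disappearance chiefly reports accessibility.

As a rough illustration, 1 mg/ml fibrinogen supplies 6 µM of each chain, against 0.4 µM enzyme at 10 µg/ml. Clearing Aα within an hour needs only about fifteen cuts per enzyme molecule. An Aα half-life of ten minutes against an hour for Bβ would require just a sixfold preference. Enzyme decay could flatten the late time course, but could not explain why Aα goes first.

Phospholipase A2 could co-purify, since dimers of roughly 28 kDa would resolve poorly from 23 kDa on Superdex 75, and sequencing an excised band would miss its 14 kDa subunits. However, it cannot cleave peptide bonds at any concentration, so it would matter for haemolysis but cannot explain these results. A contaminating serine protease is also unlikely to contribute, because its activity should survive phenanthroline.

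The follow-up could be affected by inhibitor excess. Plasma contains roughly 2 to 4 µM α2-macroglobulin, potentially enough to trap 0.4 µM enzyme, so purified fibrinogen is the cleaner starting substrate.

The results therefore indicate a zinc-dependent α-fibrinogenase with slower β activity, the order reflecting chain accessibility. The next assay should measure thrombin-induced clotting of fibrinogen predigested for roughly 0, 10, 30 and 60 minutes, recording clotting time and turbidity alongside gels. Delayed clotting and weaker clots are expected. Phenanthroline can stop digestion while leaving thrombin active, provided the controls receive it too. Antivenom can then be titrated against a submaximal enzyme dose, with neutralisation read as restored clotting.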